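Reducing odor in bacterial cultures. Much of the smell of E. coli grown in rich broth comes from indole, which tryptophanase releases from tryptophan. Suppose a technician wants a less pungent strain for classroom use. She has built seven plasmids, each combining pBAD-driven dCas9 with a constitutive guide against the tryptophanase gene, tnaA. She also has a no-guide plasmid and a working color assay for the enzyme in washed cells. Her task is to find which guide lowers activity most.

Transcription of tnaA depends on cyclic AMP and its receptor protein, which makes a sugar a risky inducer. Routine induction with 0.2% arabinose could lower tryptophanase even in the control, leaving too little range to distinguish guides. She should therefore begin with arabinose omitted. Uninduced pBAD can supply enough dCas9 to repress gusA about a hundredfold, though tnaA needs its own check. She confirms high no-guide activity in broth without added sugar, then divides it by each guide's activity. Uniformly small ratios would justify raising arabinose from very low levels, provided the control remains fully active.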